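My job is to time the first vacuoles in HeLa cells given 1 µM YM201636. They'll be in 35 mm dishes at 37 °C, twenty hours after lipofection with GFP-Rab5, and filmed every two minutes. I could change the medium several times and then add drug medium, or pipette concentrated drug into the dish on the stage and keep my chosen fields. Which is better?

The second route mixes the drug with everything remaining from yesterday. Additions made on top of an earlier treatment risk an incompatibility, and whatever falls out of solution is unavailable to the cells.

Yesterday's transfection reagent matters here, because YM201636 has been seen to precipitate with such reagents, though the reason is unknown. Onset could look late and erratic. Eventual vacuoles wouldn't vindicate the dose, as even 100 nM gives some by four hours.

I'll take the first route and choose fields after washing. Every dish gets at least three 2 mL washes of warm complete medium, and time zero is the addition of drug in fresh medium. I'll check for new particles against transfected vehicle cells, and film mock-transfected and untransfected cells too. If particles appear or the mock responds more weakly, I'll wash more.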